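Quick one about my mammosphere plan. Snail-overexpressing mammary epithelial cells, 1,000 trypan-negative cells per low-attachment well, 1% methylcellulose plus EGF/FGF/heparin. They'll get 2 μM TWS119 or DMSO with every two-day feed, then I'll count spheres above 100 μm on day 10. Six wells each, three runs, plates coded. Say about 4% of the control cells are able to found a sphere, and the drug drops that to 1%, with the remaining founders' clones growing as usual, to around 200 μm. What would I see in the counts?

With 1,000 viable cells per well, 4% founders gives 40 potential spheres and 1% gives 10. The question is whether anything in the assay would distort those numbers before you count them.

One concern is that TWS119 could slow proliferation, leaving clones under the 100 μm cutoff and making slow growth look like a loss of founders. But in the case you describe, the remaining clones grow normally to around 200 μm. To fall below the cutoff, a typical sphere would need to lose half its diameter, or roughly seven-eighths of its cells. Yours clear it comfortably, and any small clones would be missed in about the same proportion in both arms.

Aggregation could also create spheres without a true founder, or merge separate ones, particularly with repeated feeding. To hide a fourfold difference, it would have to add dozens of large clumps per well or fuse most of the control spheres. That is unlikely at this low seeding number in 1% methylcellulose, which restricts movement. Add the feeds gently without aspirating, keeping the drug at 2 μM final, and occasional fusion should only trim the control count slightly.

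You should therefore see about 40 spheres per DMSO well and about 10 per TWS119 well, a drop of roughly 75%, with similar sphere sizes in both. Sampling alone gives standard deviations of about 6 and 3, so most control wells should fall between roughly 28 and 52, and most treated wells between 4 and 16. Across six wells, that is about 240 versus 60 spheres per run. Absolute counts may shift between runs, but the difference should be obvious in each, and it would correctly reflect the lower frequency of sphere-founding cells.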